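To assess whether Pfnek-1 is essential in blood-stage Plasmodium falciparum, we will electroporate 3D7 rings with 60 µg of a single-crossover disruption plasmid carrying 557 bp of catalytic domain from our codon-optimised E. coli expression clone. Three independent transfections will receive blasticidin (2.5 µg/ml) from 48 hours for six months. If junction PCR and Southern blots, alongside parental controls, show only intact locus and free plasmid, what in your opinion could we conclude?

Let's go through what each ingredient does to the parasite. Electroporation delivers the plasmid, and blasticidin selects for its marker, which works perfectly well from an episome. Six months of survival therefore needn't involve integration. Blasticidin can also select parasites with reduced drug uptake, but that would at most weaken the selection, and we do see retained plasmid.

Next comes the 557 bp insert. It encodes the right protein, but its job here is to pair with chromosomal DNA. P. falciparum coding sequence is roughly 75% AT, and optimising it for E. coli changes a large share of the codons. As a rough estimate, we would have 70–80% nucleotide identity, with mismatches every few bases. Homologous recombination needs long, nearly identical stretches, so this already short fragment should essentially never target the locus. All three transfections share that defect.

Could the locus itself also resist recombination? That is possible, but we don't need it to explain the result, since even a fully accessible locus would stay intact with this construct. Our PCR and Southern blots would correctly report no integration whether the gene was essential or dispensable.

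We could therefore conclude only that the parasites were transfected and maintained the plasmid, and nothing about essentiality. We should rebuild it with a fragment amplified from 3D7 genomic DNA, alongside a function-preserving 3′ tagging construct, also of native sequence, to show that the locus is targetable. Failed disruption with successful tagging would suggest essentiality, and a conditional knockout could establish it.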